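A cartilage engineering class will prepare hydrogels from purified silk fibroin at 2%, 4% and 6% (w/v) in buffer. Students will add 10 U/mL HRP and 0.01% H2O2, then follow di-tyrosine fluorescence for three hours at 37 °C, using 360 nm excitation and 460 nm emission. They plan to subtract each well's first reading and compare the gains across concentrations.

When does a starting baseline mislead in this assay?

It misleads with digested meniscus ECM, whose fluorescence falls for about ten minutes after HRP and peroxide are added. ECM-only curves are then zeroed at the bottom of that fall.

Can that happen in these wells?

No. They contain silk alone, so there is no ECM background to lose, and a later zero would throw away real early signal.

How should the class calculate the gains?

They should subtract each well's first reading from its later readings and compare the three concentrations as planned.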